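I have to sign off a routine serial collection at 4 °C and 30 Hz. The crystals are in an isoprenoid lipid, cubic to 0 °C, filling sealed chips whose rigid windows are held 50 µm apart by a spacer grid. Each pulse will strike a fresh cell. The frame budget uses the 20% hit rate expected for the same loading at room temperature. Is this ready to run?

I needn't fear the lipid crystallizing, since we remain above its limit. We are, though, borrowing a warm yield for a cold experiment, which fails if temperature changes the depth of material probed. With an injector it can: cold cubic phase, probably through stiffening, extrudes wider and accumulates under the pulses. Hits may double, with a lower share indexed but more indexed frames overall.

All of that needs a flowing stream with room to thicken. Our lipid sits still between windows, and the spacer sets its depth however stiff it gets. Equal loading and equal depth give the same mean number of crystals per shot, so the borrowed hit rate stands. I'll approve the plan as written, allowing five collected frames for each hit we need.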